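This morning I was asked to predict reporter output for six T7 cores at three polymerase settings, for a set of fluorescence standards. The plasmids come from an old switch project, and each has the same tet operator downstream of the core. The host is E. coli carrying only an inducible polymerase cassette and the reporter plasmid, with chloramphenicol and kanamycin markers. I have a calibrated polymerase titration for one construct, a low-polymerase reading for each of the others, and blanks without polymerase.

I should fit the ordinary activation curve and use it for all six constructs:

G = β + αx^m/(1 + x^m), with x = T/K_A.

The operator made me pause. When a repressor shuts down a T7 promoter, it leaves a leak proportional to x, and predicting off states across cores or polymerase levels then requires an extra term. But nothing in these cells encodes TetR. The operator is unoccupied, and there is no repressed state to predict.

I will fit background β, maximum α, activation constant K_A and exponent m to the reference titration against polymerase level T, leaving m free. For each remaining construct, I will calculate y = (G − β)/α from its low-polymerase reading, then K_A = T[(1 − y)/y]^(1/m). That works provided the reading is clearly above background and below saturation.

The blanks will show whether any junction has made a host promoter, in which case that construct gets its own β. Then I can calculate the eighteen outputs and spot-check a bright and a dim standard on a log scale.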